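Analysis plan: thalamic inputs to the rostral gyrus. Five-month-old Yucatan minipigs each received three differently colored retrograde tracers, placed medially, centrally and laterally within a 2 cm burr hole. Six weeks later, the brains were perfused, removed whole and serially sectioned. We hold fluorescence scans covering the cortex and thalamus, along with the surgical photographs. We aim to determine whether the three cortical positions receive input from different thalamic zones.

Include all three injection positions, and judge each deposit by the same histological criteria. Lateral sites need special handling when a growing pig is imaged through its old burr hole a month or more later, because remodeling bone can hide them. Our scans come from brains taken out of the skull, so no rim obstructs any site. We will therefore locate deposits by brain anatomy, treat an absent deposit in a complete section series as failed labeling, and compare the distribution of labeled thalamic cells across positions within each animal.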